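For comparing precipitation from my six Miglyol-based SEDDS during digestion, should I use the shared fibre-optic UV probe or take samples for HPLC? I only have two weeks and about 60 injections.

Use HPLC. Digesting Miglyol emulsions change in turbidity as droplets disappear and calcium soaps form, so validating the probe could take most of your two weeks. It is the better choice only if someone already has a working method for your drug in similar digests and you need minute-by-minute kinetics.

Digest each formulation in duplicate and assay the supernatant just before adding enzyme and at 5 and 60 minutes. Medium-chain SEDDS loaded near saturation can dip in the first minutes and then partly recover, so later samples may miss the minimum. That takes 36 injections. Add one 60 minute pellet per formulation to check mass balance, leaving 18 for standards, blanks and repeats. Run the samples in one or two batches to save on calibration.

Stop each 1 mL aliquot immediately with 5 µL of 1 M 4-bromophenylboronic acid in methanol, then centrifuge at 37 °C and about 20,000 g for 15 minutes. Sample clear of any oil, which may float or settle just above the pellet, and promptly dilute about tenfold in acetonitrile, spinning again to remove protein. Where oil is present, a low aqueous result need not mean precipitation, so check the pellet.

Take 15 and 30 minute samples too, and store the extracts cold, since the timing of any dip may differ for your drug and these may separate close candidates. Aim to finish the digestions in week one, then rank by percentage remaining solubilised at both 5 and 60 minutes, treating differences within the duplicate spread as ties. Polarised light microscopy of fresh pellets against a drug-free control will show crystals without costing an injection.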